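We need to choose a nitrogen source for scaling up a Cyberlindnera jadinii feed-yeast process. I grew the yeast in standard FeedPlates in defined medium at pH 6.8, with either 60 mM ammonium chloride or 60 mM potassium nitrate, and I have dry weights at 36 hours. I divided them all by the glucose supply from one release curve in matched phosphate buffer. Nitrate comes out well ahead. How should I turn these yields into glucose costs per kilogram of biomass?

Recalculate the yields first, because the two groups probably received different amounts of glucose. At 60 mM, ammonium roughly halves measurable delivery from standard plates, while potassium nitrate leaves it unchanged. Your shared denominator could therefore make the ammonium yield look about half its true size, enough to reverse your choice.

1. Incubate each medium without cells in the same plate type under your culture conditions. Assay three separate wells at each of several times through 36 hours, correcting volumes by weighing.

2. Fit glucose mass as m = v × t + m0 for each medium, retaining the burst m0. Exclude saturating points, above about 13 mg with ammonium.

3. Check that the cultures left almost no glucose, then calculate yield as Y = biomass gained / (36 × v + m0), using each medium's own fit.

4. Divide the glucose price per kilogram by Y to get the cost per kilogram of biomass.

The missing glucose may have reacted with ammonia, and whether yeast can use the products is unknown. Before committing, confirm the ranking with equal pumped feeds.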